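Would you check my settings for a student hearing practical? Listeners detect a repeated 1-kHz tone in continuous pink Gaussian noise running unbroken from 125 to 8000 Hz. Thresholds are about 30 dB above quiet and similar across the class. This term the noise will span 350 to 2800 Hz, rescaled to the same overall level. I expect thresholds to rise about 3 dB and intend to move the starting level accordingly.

Your estimate is sound. Narrowing a masker can cost far more than energy predicts when it consists of a few randomly changing tones, because listeners lose an easy way of segregating the signal. Yours is steady noise that already covers the signal frequency, so detection depends on the power passing through the auditory filter at 1 kHz. Both bands are much wider than that filter. Putting equal total power into three octaves instead of six adds 10 log10(6/3), or 3 dB. Raise the starting level by that amount and run the practical as usual.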